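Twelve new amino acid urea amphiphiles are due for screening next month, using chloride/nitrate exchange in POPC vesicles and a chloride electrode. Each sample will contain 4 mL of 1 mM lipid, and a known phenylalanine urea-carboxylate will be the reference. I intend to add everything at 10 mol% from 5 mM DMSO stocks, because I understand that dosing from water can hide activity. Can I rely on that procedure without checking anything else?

Yes, DMSO is the right default, and yes, the known leucine and phenylalanine salts give modest efflux from it in this assay. From plain water they are reported to give nothing significant. However, DMSO will not make every analogue work, and a glycine version is inactive from it at your dose. Labs also reach different conclusions about stock solvent, so your new series needs one short comparison.

1. Prepare the 5 mM DMSO stocks and check that everything has dissolved.
2. Run the reference first. With 4 µmol of lipid, 10 mol% is 80 µL of stock, so the blank gets 80 µL of DMSO. Read at 270 seconds, add detergent to obtain total chloride, and calculate blank-corrected percentage efflux.
3. Screen the twelve in the same way. Take small signals seriously, because even the known salts need upwards of 15 mol% to reach half-release in that time.
4. Follow up weak compounds by adding more of the same stock, such as 160 µL for 20 mol%. The DMSO content climbs too, so every volume needs its own blank.
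5. Choose one clearly active new compound, or the reference if there is none. Make it up at 5 mM in DMSO, plain water and 95:5 water/ethanol, noting any undissolved material. The mixture serves the phenylalanine salts about as well as DMSO in a pH-gradient assay, although that may not carry over to an electrode.
6. Run each stock in triplicate with one batch of vesicles, at a dose giving an unmistakable signal from DMSO. Subtract the matching blanks.
7. List stock solvent, stock concentration and dose with every result. Describe negatives as inactive under those conditions, and only after testing them from DMSO.

You may switch to an aqueous stock that performs at least as well. If both fall short, keep the whole series in DMSO.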